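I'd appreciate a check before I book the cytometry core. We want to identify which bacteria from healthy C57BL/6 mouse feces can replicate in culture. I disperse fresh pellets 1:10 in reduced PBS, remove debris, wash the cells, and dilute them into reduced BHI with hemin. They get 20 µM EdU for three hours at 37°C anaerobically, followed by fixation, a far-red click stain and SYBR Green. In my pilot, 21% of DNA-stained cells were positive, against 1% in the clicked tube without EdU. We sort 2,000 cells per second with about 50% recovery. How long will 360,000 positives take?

Labeling can fail almost completely when fecal bacteria are incubated only in their own buffer-diluted supernatant, which probably cannot support replication. Your cells go into reduced BHI, and your pilot shows a signal well above background, so that concern does not apply. Go ahead with your protocol as written.

Subtracting the control gives a labeled fraction of 0.21 − 0.01 = 0.20. Sorting time is the target count divided by the product of labeled fraction, event rate and recovery. For you, that is 360,000 ÷ (0.20 × 2,000 × 0.5) = 1,800 seconds, or 30 minutes per sample. Add time for setup and for cleaning between samples, and measure the fraction again if you change mouse cohorts.

Send the starting community, the whole incubated community, the sorted positives and some sheath fluid for 16S sequencing. Calculate enrichment against the incubated community, since incubation and handling shift composition. The result will describe replication potential in BHI, which suits your question. Some bacteria grow without taking up the label, so check that a taxon can label before interpreting its absence.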